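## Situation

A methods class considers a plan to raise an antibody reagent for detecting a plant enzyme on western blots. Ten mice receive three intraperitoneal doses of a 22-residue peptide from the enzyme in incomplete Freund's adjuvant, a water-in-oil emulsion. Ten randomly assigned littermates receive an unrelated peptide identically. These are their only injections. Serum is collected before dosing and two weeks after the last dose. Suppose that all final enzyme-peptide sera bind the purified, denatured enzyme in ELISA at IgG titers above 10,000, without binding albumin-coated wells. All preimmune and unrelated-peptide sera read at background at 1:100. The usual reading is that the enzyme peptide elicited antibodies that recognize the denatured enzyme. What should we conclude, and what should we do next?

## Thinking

Your reading depends most on the ELISA signal coming from antibodies induced by that particular sequence, since binding to the peptide itself was never measured. So consider how the signal could arise otherwise.

The best alternative is the adjuvant. Mineral oil in the mouse peritoneum is known to cause chronic inflammation and can induce broadly reactive antibodies, which might stick to a denatured protein while sparing albumin. Preimmune sera would not expose that. However, the randomized littermates received the same oil by the same route, and all were negative at 1:100, against titers above 10,000 in every test mouse. Oil, age and shared housing cannot reasonably explain that separation.

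Antibodies against a carrier or linker are another possibility, but none is described, and there were no other injections. You might doubt that a free peptide could produce so much IgG, yet 22 residues is enough to hold both a helper T cell epitope and an antibody epitope. General stickiness toward the plate or blocker fails too, because the albumin wells were negative.

Could the sera be recognizing a contaminant in the purified enzyme? That would be a real concern if the mice had been immunized with the same preparation. They received only the peptide, so it would have to mimic a contaminant by chance while failing to raise antibodies to the protein that actually contains its sequence. That is much less plausible than the simple explanation.

You can therefore conclude, with high confidence, that the enzyme peptide elicited IgG that recognizes the denatured enzyme. Whether it recognizes the folded enzyme is unknown and matters little for your purpose. Whether it detects the natural amount cleanly among other plant proteins is what the intended application will now show.

Go ahead with western blots of plant extract beside the purified enzyme, starting at a serum dilution of about 1:1,000 and using the unrelated-peptide serum you already have as the negative control. Keep the sera that give the cleanest band at the expected size.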